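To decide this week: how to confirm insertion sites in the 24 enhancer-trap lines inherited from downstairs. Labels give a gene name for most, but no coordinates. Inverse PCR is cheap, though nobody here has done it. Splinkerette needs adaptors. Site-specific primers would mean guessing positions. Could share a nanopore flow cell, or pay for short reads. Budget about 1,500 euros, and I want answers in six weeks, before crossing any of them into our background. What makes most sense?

I'll use inverse PCR with Sanger sequencing, then confirm each site with flanking primers. It's routine enough to learn, and should cost roughly 700 to 1,000 euros.

- In week one, I'll ask downstairs which vector they used, since that determines the primers and enzymes. Assuming P elements, I'll follow the Berkeley Drosophila Genome Project protocol and pilot four lines plus a mapped control. Any stock numbers may lead straight to coordinates in FlyBase.
- In weeks two and three, I'll extract DNA from about 15 flies per line, digest separately with Sau3AI and HinP1I, and heat-inactivate. Ligating about two flies' worth in 400 µl overnight favours circles. Then I'll precipitate, amplify both ends and sequence.
- In weeks four and five, I'll check each junction with one element primer and one genomic primer, which also gives me genotyping assays for the crosses.

Failures get a third enzyme or nested PCR, with splinkerette as the fallback. If the pilot isn't working by the end of week two, I'll take the nanopore share, which is also best for insertions in repeats. Short reads at about 20-fold coverage would save bench work and reveal extra insertions, but need a quote within budget and someone to analyse them.

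Inverse PCR can miss second insertions, so I'll follow up multiple bands or mixed traces before crossing. If a mini-white line splits into different eye shades during the crosses, I'll keep each and choose by junction PCR, since the intended insertion could be the paler one.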